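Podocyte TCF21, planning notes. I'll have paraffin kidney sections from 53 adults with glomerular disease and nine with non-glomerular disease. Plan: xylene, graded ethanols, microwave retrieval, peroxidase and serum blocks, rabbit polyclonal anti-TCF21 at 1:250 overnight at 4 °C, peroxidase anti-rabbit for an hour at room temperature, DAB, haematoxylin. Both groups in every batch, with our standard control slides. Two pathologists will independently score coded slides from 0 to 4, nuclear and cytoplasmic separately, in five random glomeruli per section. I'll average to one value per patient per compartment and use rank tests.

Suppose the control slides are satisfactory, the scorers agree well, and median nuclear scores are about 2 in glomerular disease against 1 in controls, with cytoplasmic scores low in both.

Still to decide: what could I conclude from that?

What I'd be measuring is brown nuclear staining in glomeruli, so I first need to ask whether something other than TCF21 could raise it by a whole grade in one group.

A polyclonal antibody or the detection reagent could stick nonspecifically, especially in diseased glomeruli containing trapped plasma proteins and immune deposits. But that would mainly colour capillary walls, mesangium and cytoplasm. To explain my result, it would have to be selectively nuclear and stronger in disease, while leaving cytoplasmic scores low and the control slides satisfactory. That seems unlikely. The peroxidase block and absence of a biotin step remove familiar kidney backgrounds, and nuclear staining fits a transcription factor known to be expressed in podocytes. Routine controls can't exclude cross-reaction with another nuclear protein, but nothing here points to it.

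I also wonder whether changing cell populations could shift the score. Podocyte loss would tend to reduce the number of positive nuclei, working against the increase. Proliferating or infiltrating cells would have to stain and be mistaken for podocytes across much of the disease group. That is a reason to be careful about cell identity in badly distorted glomeruli, and a podocyte co-stain would sharpen the assignment, but it is an unlikely explanation for the overall pattern.

Provided the patient-level rank test supports the difference, I'd conclude that nuclear TCF21 immunoreactivity in glomeruli, consistent with podocyte expression, is higher in glomerular disease than in these non-glomerular disease controls, with little cytoplasmic staining in either. The medians alone don't establish significance with nine controls. I wouldn't call it a doubling of protein, because the scale is ordinal, or claim that it applies to every diagnosis. It would be an association that leaves open whether TCF21 is protective, harmful or simply responding to injury.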